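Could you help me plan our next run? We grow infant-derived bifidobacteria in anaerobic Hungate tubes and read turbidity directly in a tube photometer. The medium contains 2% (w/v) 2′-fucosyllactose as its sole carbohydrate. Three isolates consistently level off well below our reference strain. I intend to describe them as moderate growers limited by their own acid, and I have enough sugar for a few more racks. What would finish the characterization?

The customary approach grades isolates at 2% on the assumption that surplus sugar is harmless, but final biomass can drop as this sugar rises. In tubes as in plates, you could be missing nearly half of an isolate's best yield.

Spend your sugar on a concentration series. Set up the three isolates and the reference at 0.2, 0.4, 0.6, 0.8, 1, 1.5 and 2%, with identical inocula and medium strength, plus lactose and sugar-free tubes. Read biological triplicates for about 72 hours, since growth can resume after a pause, and dilute samples that exceed the photometer's linear range.

Plot blank-corrected final OD against concentration, then repeat the run to confirm each peak. Report the peak, its concentration, the shortfall, 1 − (OD at 2% / peak OD), and whether "moderate" still fits.

Leave out the acid claim for now. A simple acid limit would flatten the plot. If it slopes downward, check initial and final pH, leftover sugar, a matching lactose series and a second sugar source. Such declines are sparsely documented and still unexplained.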